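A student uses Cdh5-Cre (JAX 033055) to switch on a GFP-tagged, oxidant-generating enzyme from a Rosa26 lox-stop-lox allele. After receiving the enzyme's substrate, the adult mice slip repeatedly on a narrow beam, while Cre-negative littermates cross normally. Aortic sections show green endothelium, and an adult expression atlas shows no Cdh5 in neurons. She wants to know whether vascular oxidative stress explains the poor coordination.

Question 1: The usual approach attributes any Cre-dependent effect to endothelium. Why does that fail here?

Answer: This line also recombines nearly all lumbar dorsal root and nodose sensory neurons, so the enzyme could disturb limb position sense directly. The adult atlas cannot exclude this. Cre probably appears transiently in the embryo and leaves a permanent excision.

Question 2: How can she see which cells are affected?

Answer: She should stain dorsal root ganglia from several untreated adults for NeuN and an endothelial marker, then count the share of neurons containing GFP. Vessels provide the positive control, and littermates lacking GFP reveal autofluorescence. Stellate sympathetic neurons should be negative and must be scored separately. Her own counts matter because the pattern has little replication across alleles.

Question 3: What would test her explanation?

Answer: She should repeat the beam test with the same allele under Tie2-Cre (JAX 008863), which spares dorsal root ganglion neurons, confirming endothelial enzyme activity in both crosses. Slipping only with Cdh5-Cre implicates neurons without excluding a vascular contribution.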